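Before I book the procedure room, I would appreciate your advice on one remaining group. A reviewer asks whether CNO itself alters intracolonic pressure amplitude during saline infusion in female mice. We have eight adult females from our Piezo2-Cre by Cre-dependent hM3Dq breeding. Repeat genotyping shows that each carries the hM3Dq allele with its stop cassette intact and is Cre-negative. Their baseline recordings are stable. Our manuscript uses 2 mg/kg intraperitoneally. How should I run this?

Give these females the same 2 mg/kg intraperitoneal dose used in your manuscript, and compare it with vehicle.

Females from this breeding are at risk when they inherit both alleles and express hM3Dq throughout the Piezo2 lineage. CNO then causes labored breathing or death, with no usable window established at lower doses or by the intrathecal route, so expression has to be limited to colonic afferents instead. Your eight have no Cre and an intact stop cassette, which keeps the receptor switched off. They need neither a reduced dose nor a different preparation.

Assign CNO and vehicle in random order on separate days, allowing several days between sessions. Each time, record a baseline, inject, and record again at the interval used in the manuscript. Keep the infusion settings constant, observe the mice as usual, and score the traces blind.

For each mouse, subtract the change after vehicle from the change after CNO, and report the mean difference with its confidence interval. This answers the reviewer's question about the drug itself, though it cannot establish a safe dose for double-transgenic sisters.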